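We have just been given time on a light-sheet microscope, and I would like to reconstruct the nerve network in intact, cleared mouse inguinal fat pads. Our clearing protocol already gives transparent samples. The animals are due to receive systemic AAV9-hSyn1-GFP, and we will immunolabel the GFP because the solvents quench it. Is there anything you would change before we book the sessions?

I would switch the promoter to EF1α. Your antibody can reveal quenched GFP, but it won't rescue the tyrosine hydroxylase (TH)-positive and CGRP-positive axons that AAV9-hSyn1 tends to skip here, even though most of the nerves express synapsin. Better optics won't help either. EF1α takes in both groups and lights up fewer surrounding cells than CAG. Separate the fibres by counterstaining, or restrict expression with Cre. Not every lab sees the same pattern, so process a trial pad with TH and CGRP antibodies and verify that both overlap with GFP before booking.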